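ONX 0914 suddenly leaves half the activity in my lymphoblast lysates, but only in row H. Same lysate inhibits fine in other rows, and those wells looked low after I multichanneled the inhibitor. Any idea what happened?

Most likely the channel serving row H delivered too little ONX 0914. Low wells, a single affected row and normal inhibition of the same lysate elsewhere all point to a loose tip, a worn seal or an end tip drawing air from a tilted or nearly empty reservoir.

To tell these apart, fit fresh tips and draw up dyed water at the volume you used. Compare the levels, hold for 20 seconds to look for drips, then dispense into a plate and read the absorbance. Repeat with the pipette turned around. If the short volume moves to row A, that channel needs a new O-ring or servicing. If all eight match, it was probably tip seating or the reservoir, so seat the tips evenly and allow more spare volume.

Evaporation is the runner-up, since H is an edge row, but I'd expect it to affect row A too and to develop gradually. If the row H vehicle wells are also low or read oddly, seal the plate during incubations and fill the perimeter with buffer.

For the repeat, dilute the inhibitor to a 5 or 10 times working stock in assay buffer just before use, so that you transfer at least 10 µL, with DMSO matched in the controls. Prewet the tips, check them by eye, mix after dispensing and keep your usual preincubation, typically 30 minutes at 37 °C, because inhibition builds with time. Dose a few row H wells with a single-channel pipette as a check, and use that pipette throughout if the multichannel is still suspect.

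Exclude the affected wells as a dispensing error rather than correcting them, since you don't know what dose they received. The other rows should be fine, but check whether the same pipette also added lysate or substrate to row H.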